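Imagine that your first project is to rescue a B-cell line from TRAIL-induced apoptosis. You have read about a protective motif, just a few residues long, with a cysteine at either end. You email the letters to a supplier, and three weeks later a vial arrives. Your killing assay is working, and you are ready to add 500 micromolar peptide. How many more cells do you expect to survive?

You should actually expect fewer. Those letters probably bought you free ends, while authors often leave their caps out of the name. Capped, this kind of peptide can protect. Uncapped, it can wreck the culture.

So read your certificate against their methods. H- and -OH mean free, and you want Ac- and -NH2, meaning acetylated and amidated. Reorder if necessary. We have little evidence about where toxicity starts, so give your cells peptide alone, from 10 to 600 micromolar, under the same assay conditions. Look for rescue only where viability stays at roughly ninety percent of untreated or above.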